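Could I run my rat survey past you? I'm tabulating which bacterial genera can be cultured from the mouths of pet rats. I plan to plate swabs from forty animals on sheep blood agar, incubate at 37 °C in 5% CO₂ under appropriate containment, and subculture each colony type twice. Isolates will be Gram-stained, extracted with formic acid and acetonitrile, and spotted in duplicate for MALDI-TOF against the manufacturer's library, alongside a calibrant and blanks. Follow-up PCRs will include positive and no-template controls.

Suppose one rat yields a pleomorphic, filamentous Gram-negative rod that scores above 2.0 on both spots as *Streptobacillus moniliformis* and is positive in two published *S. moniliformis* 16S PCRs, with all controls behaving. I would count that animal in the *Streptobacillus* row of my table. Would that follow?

Commercial MALDI-TOF libraries and diagnostic PCRs were built largely around human clinical isolates, so I first ask how well they transfer to a rat's mouth. They identify a species reliably when its close relatives are either represented during validation or unlikely to be present. Rats can carry other Streptobacillus species, including S. ratti and S. notomytis, which a library may lack. Such an isolate could receive S. moniliformis as its nearest match. Their 16S sequences are also very similar, so both PCRs could agree with that wrong species name while every control behaved. Results differ between labs, though, on whether close relatives actually pass these tests.

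Then I look at what is actually being recorded, which is the genus. If this isolate were one of those relatives, the animal would still belong in the Streptobacillus row. The most plausible identification error therefore leaves the table unchanged.

Could something outside the genus produce the same results? Related organisms such as Leptotrichia or Sneathia can look similar, and 16S primers may amplify beyond their intended target. However, an outsider would also need to match the protein fingerprint above 2.0, and an unrepresented genus usually gives a low score or no identification. The fingerprint and PCRs examine different molecules, and the morphology fits both. Two subcultures, the blanks and the no-template controls make a mixed isolate or reagent contamination unlikely.

I also consider the culture conditions. Streptobacillus is fastidious and can be overgrown by faster oral bacteria, so some carriers may be missed even on blood agar with added carbon dioxide. That limits what a negative plate means, but it does not weaken a recovered isolate, and the survey explicitly concerns what can be cultured. Rats are also the natural reservoir, so the finding is entirely plausible.

I would count this animal in the Streptobacillus row as planned, without further testing. Some risk remains that the species name is wrong, but I am very confident that the risk of a wrong genus is small.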